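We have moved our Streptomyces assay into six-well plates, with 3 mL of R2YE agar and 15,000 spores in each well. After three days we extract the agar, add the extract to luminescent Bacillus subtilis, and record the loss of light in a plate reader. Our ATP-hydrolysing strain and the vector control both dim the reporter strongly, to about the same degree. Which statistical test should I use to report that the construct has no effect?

Reporting no effect could mistake an induced control for a useless construct. Your inoculum equals 10⁵ spores on a 20 mL dish, crowded enough that the control may start producing, probably from starvation. A luminometer cannot undo that.

Aim for the equivalent of 10³ per dish, which is 50 viable spores per mL of agar, or 150 per well. Run 1,500 and 15,000 alongside. This scaling is an extrapolation from sparse evidence, and not every lab sees the density effect, so those wells are your check.

Hold the agar at 3 mL, omit added phosphate, and grow at 28 °C. Harvest after two, three and four days, with parallel cellophane cultures for dry weight. Pick the condition with dependable growth and little dimming by the control, then repeat it independently.

Test serial dilutions of each extract and compare the dilutions that halve the light, since strong inhibition can saturate the readout. If the strains still match, examine mycelium and agar extracts on one LC-MS before reporting a negative.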